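To get seed from wheat lacking the zinc storage transporter MTP1, growers move washed seedlings into sand and perlite with very little zinc. Ordinary compost already supplies enough to sterilise these plants, so pots with and without extra zinc are equally barren.

Similarly, medium containing human platelet lysate can switch on interferon signalling in glioblastoma cells, through an unknown ingredient. Untreated wells are then already stimulated, which probably shrinks responses to test compounds. In both cases, the surroundings have dosed the control.

**Exercise**

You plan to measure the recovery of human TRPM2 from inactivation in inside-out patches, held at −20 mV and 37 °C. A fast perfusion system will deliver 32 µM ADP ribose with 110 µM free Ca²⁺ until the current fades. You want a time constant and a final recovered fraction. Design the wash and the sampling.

**Solution**

The wash corresponds to the compost or the medium, because it defines "untreated". The customary 1 mM EGTA leaves about 1 nM Ca²⁺, and the inactivated channel, like the mutant wheat, is unusually sensitive. It probably binds Ca²⁺ far more tightly than micromolar activation suggests. You would see no recovery and call inactivation irreversible.

Simply omitting an ingredient won't do, since this Ca²⁺ is a contaminant and must be chelated. How far to lower it is a particular fact about human TRPM2: low picomolar levels allow partial recovery.

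Use 10 mM CDTA, a stronger chelator, in 140 mM Na-gluconate and 10 mM PIPES, pH 7.1, with neither Mg²⁺ nor ADP ribose. Sample from ten seconds to several minutes using a few 1–2 s pulses, as each depletes the recovered pool. Fit normalised peaks against cumulative wash time, leaving the plateau free to fall below 100%.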